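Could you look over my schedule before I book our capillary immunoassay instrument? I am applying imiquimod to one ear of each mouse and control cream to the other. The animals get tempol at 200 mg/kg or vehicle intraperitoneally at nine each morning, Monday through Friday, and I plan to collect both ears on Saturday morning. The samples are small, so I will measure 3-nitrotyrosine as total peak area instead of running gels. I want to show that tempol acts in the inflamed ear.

Add a Saturday injection, after any thickness measurements, and snap-freeze the ears 30 minutes later. Tempol's suppression of skin nitration is gone by 24 hours even when inflammation improves, so your schedule could miss it on any instrument. Stagger tempol and vehicle mice to keep that interval constant.

Check that inflamed ears exceed control ears in vehicle mice, then compare inflamed ears between treatments. Thirty minutes is a starting point with modest support, so pilot it alongside an intermediate time and your original Saturday collection.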